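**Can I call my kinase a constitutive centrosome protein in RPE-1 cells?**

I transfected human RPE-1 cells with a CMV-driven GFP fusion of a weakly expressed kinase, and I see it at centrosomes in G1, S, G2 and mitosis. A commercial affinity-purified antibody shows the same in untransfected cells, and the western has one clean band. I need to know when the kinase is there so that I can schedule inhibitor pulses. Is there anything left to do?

**Best answer**

Yes, you still need to measure native timing. CMV-driven expression can keep a transient protein at centrosomes all cycle. Meanwhile, your antibody might also recognize a permanent coiled-coil component that runs with the kinase on the gel. Two unrelated artifacts would then give matching pictures.

Use CRISPR to insert mNeonGreen at the endogenous locus, under the gene's own promoter, and confirm the junctions by PCR. If you can barely see it, use two copies joined by a flexible linker, with different codons to discourage recombination. Don't reach for a stronger promoter.

Add a red tubulin marker and film unsynchronized cells at low light through division and the surrounding interphase. Score appearance and loss in each cell against mitotic entry, anaphase and cytokinesis. Check that growth and mitotic duration match parental cells, and that the share of positive cells roughly matches the share of the cycle occupied.

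Plan around a healthy knock-in, remembering that undetectable does not mean absent and arrival does not prove activation. Cross-reaction is only a possibility, which you can test by staining depleted cells.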